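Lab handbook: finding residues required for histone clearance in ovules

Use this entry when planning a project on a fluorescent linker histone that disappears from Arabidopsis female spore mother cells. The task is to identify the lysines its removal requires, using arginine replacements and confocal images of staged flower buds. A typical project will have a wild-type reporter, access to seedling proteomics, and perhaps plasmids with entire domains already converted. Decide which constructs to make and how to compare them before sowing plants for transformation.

1. Keep the lysines of any normally depleted domain mutant on the candidate list. This is the most consequential step. In these cells, H1.1-RFP with a large folded-domain block disappears like wild type, while one of the same substitutions alone makes it persist. Subdividing only stabilizing blocks misses that site. For other histones, assume that such masking is possible.

2. Rank candidates by ubiquitination evidence. Seedling data are suitable, because evidence from another tissue is enough to set priorities.

3. Change about six leading lysines to arginine in one construct. Arginine preserves positive charge but cannot accept ubiquitin. A small set can give an informative positive, since H1.1 still persists when a few tail substitutions accompany the stabilizing one.

4. Split a stabilizing set into two constructs, one with only the suspected site changed and one with the remaining sites changed. This shows whether that site accounts for the effect. If the set does not stabilize, test its strongest candidates individually.

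5. Express every construct alongside wild type in the same system, and score several independent lines blind at the stage when wild type is depleted. This keeps insertion effects and expectations from deciding the result. The right mutant can persist in most lines where the block persists in none.

6. Sequence unexpected negatives, so that a wrong construct is not mistaken for a biological result.

7. Compare localization and photobleaching recovery between persistent mutants and wild type. This tests whether the mutant binds chromatin more tightly.

8. Describe a hit as a lysine needed for normal removal. Persistence does not prove that ubiquitin attaches at that position.

9. Resolve an inherited negative block by imaging it with wild type and its best single-site mutant. Pursue the site if the single mutant persists. Otherwise, order the next-ranked single mutants or small combinations from that block.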